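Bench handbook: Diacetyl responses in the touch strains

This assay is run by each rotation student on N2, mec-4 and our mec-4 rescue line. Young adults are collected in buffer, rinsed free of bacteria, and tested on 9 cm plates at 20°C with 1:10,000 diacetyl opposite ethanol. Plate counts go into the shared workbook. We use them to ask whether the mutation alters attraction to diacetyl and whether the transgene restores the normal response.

1. Plate and blot all strains without odorant or azide, wait 15 minutes, and verify dispersal. Rinsed mec-4 worms clump for about that long and would otherwise miss the fresh gradient.
2. Apply diacetyl and ethanol now, so that every strain starts together. Discounting worms left at the origin cannot achieve this.
3. Add azide to both spots after another 5 minutes, because azide present from plating can trap worms before there is odor.
4. After 150 minutes, score (diacetyl − ethanol) / (diacetyl + ethanol) from trapped worms only, because including stragglers drags slow strains toward zero.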